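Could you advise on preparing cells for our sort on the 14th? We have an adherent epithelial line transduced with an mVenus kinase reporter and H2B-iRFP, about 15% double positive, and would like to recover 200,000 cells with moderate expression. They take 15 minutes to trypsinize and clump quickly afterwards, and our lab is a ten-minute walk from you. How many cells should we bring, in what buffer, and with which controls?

Please bring about 10 million cells. Gating the middle third of your positives, with 50% recovery, gives roughly 250,000.

1. Harvest just before leaving, neutralize, and treat with DNase I (50 µg/mL, with magnesium) for ten minutes.
2. Wash and resuspend at 5 million/mL in calcium/magnesium-free PBS with 1% BSA, 25 mM HEPES and 2 mM EDTA.
3. Transport on ice with spare buffer, and strain through 35 to 40 µm mesh immediately before sorting with a 100 µm nozzle.
4. Bring untransduced, mVenus-only and iRFP-only controls, about 500,000 each, plus DAPI for viability.
5. Bring serum-coated collection tubes containing medium with 20% serum.

If clumping persists in a practice harvest, try Accutase. Confirm your iRFP variant beforehand so we can match the filters.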